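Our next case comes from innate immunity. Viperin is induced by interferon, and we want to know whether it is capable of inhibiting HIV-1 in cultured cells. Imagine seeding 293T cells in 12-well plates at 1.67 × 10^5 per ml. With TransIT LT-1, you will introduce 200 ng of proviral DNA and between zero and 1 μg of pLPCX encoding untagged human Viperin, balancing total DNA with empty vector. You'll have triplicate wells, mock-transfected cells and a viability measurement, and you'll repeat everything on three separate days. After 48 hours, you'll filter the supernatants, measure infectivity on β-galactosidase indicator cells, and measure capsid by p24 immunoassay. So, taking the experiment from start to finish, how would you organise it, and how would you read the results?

I first wonder whether the plasmid will make more Viperin than interferon would. It may well, but I am asking whether Viperin can inhibit HIV-1, and overexpression answers that fairly.

Then I consider what else the materials do. Lipid and DNA stress cells, and the vector's promoter competes with the provirus, but empty vector and constant LT-1 equalise these effects. No tag obstructs Viperin's membrane targeting. Filters and tubes can retain virions, and spent medium reaches the indicator cells, but identical handling, low-binding filters and dilution make a Viperin-dependent artefact unlikely.

So I would seed 1 ml per well and transfect the next day with 200 ng of provirus and a twofold Viperin series, keeping DNA at 1.2 μg. At 48 hours I would filter the supernatants, titrate them within both assays' linear ranges, measure viability, and blot the cells for Viperin and Gag. After subtracting mock background, I would normalise to each day's empty-vector control. A dose-dependent fall in infectious yield with preserved viability means Viperin can inhibit HIV-1 in these cells. A parallel fall in p24 suggests impaired release if cellular Gag holds steady, or reduced expression if it drops. Lower infectivity per unit of p24 indicates poorer particles, and flat curves mean no detectable inhibition of this strain's production.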